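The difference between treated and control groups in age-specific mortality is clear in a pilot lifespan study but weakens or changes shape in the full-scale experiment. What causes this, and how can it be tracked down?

Most often the pilot overestimated the effect. Small studies get followed up when they look striking, and the shape of a mortality curve takes far more deaths to estimate than a median does. I would work through the causes in this order:

- Test for chance by drawing repeated pilot-sized samples of whole cages or vials from the large study. If the pilot's pattern appears reasonably often, trust the larger result.
- Look for weaker treatment at scale, such as bulk food stored longer, uneven mixing or crowding. Measure dose and intake, and return to pilot batch sizes if they differ.
- Compare the control curves. A shift suggests changes in stock, husbandry or infection. Plot results by batch, shelf and handler, since pooling unlike groups can flatten late mortality and make curves converge.
- Refit both studies with identical age units, intervals and censoring rules. Gompertz slope and intercept estimates trade off, so check whether a few early deaths or the last survivors drive the difference. Compare hazard ratios too, since the overall benefit can hold while its split between slope and intercept changes.

Test the treatment by study interaction directly, allowing for shared housing, because differing p values do not establish disagreement. If a real discrepancy remains, run both protocols side by side from one cohort, each with randomized controls, and size the experiment for the smaller effect. Even a large study's intervals omit variation between cohorts, so claim slower aging or lower baseline mortality only if that pattern recurs in independent cohorts.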